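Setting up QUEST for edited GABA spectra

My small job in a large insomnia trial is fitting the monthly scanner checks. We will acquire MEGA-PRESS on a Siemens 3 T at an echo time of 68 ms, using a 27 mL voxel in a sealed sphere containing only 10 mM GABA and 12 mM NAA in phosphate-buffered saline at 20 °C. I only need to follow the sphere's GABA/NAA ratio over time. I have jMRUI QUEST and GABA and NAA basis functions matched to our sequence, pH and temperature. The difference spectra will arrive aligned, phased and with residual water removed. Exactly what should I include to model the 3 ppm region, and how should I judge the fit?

The model follows from what each ingredient contributes to the difference spectrum. GABA gives the edited multiplet at 3.0 ppm, together with signals near 2.3 and 1.9 ppm. In brain, co-edited macromolecules and homocarnosine add to the 3 ppm signal, and imperfect subtraction leaves creatine there. The sphere contains none of these, so a component representing them could only take area from GABA. Phosphate and saline add no proton resonances, and their effect on coil loading cancels in the ratio.

NAA supplies more than a reference singlet. Its aspartyl protons lie near 2.5 and 2.7 ppm, but they are resolved from 3 ppm at phantom linewidths and already belong to its basis function. Its methyl signal appears inverted relative to GABA because the editing pulse at 1.9 ppm suppresses it. The ratio therefore responds to editing frequency errors, which alignment cannot undo, but that sensitivity is useful in a scanner check.

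Water could contribute a sloping background, but it has been removed, leaving nothing broad for QUEST's background estimation to describe. Temperature and pH influence chemical shifts, and both are matched in the basis. Relaxation at 68 ms weights the two compounds differently, so the fitted ratio need not equal the concentration ratio of 0.83. With fixed acquisition settings, that factor is constant and does not affect the trend.

Fit only the matched GABA and NAA difference basis functions, with GABA alone accounting for 3 ppm and no macromolecule or background term. Allow small frequency and damping adjustments, using identical settings monthly. Accept fits with noise-like residuals around 3 and 2 ppm and Cramér–Rao bounds below about 5%, then plot GABA/NAA over time. This standard model is very likely to be sufficient.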